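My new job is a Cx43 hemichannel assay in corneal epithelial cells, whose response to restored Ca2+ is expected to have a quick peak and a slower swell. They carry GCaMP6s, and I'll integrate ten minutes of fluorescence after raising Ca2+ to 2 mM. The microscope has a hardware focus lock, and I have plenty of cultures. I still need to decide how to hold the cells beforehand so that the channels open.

Focus drift on adding solution would be most people's concern, and the lock takes care of it.

The holding step is less simple, because it prepares the entire cell along with the molecule I care about. If a later process enlarges that molecule's signal, the preparation has two things to satisfy. Pushing it to the extreme for one may disable the other.

My instinct would be to strip out as much Ca2+ as possible. Yet the slow swell would probably supply much of my integral, and it may depend on internal stores that run down during the wait. I could open every channel, record a tiny area, and decide that corneal cells have hardly any hemichannel activity.

I don't know that these cells behave that way. The warning comes from a single Cx26 keratinocyte line, where the area depends largely on a delayed wave, possibly intracellular amplification. That wave survives preincubation at 60 µM Ca2+ but disappears at 20 µM, leaving only the early spike and a much less sensitive assay.

So I'll pick the holding concentration by whether the slow phase survives. I'll try 20, 60, 100 and 200 µM for 15 minutes at room temperature, each with and without a Cx43 blocker, using every culture once. I'll keep whichever shows both phases and the clearest separation between blocked and unblocked areas.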